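When does a negative stain mean that something isn't there? Consider an antibody that picks out one inherited variant of a receptor on natural killer cells. It works on donor cells. Engineered cells with the same variant can nevertheless look almost negative, probably because they display far fewer receptors. A test proven where its target is plentiful may mislead where it is scarce.

Now take a case from cancer research.

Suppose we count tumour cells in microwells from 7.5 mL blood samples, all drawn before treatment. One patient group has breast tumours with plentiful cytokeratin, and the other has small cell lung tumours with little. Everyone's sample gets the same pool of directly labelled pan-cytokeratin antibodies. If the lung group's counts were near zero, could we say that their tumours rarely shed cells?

We could not, because one detection threshold applied to unequal signals can erase the weaker altogether. The breast cells are our donor cells, and the lung cells may be our engineered ones. With dim cultured lines, this stain misses about nine in ten; patient cells could be similarly overlooked.

So remember that pan-cytokeratin describes coverage and promises nothing about brightness. Use unlabelled IgG1 primaries, starting at 5 µg/mL, then an IgG1-specific Alexa Fluor 488 secondary at 10 µg/mL. Pair them with an IgG2a CD45 antibody, such as 5B1, which that secondary won't bind. Before comparing patients, set your thresholds on a dim line and unspiked donor blood, and measure recovery separately for bright and dim cells.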